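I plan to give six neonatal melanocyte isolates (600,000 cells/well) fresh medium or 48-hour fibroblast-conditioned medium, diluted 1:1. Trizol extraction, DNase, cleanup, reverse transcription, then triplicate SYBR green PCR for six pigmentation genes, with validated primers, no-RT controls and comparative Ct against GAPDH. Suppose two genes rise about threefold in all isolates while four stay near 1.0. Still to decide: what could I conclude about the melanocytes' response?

Let's start with the denominator. If conditioned medium lowered GAPDH threefold, every unchanged target would appear to rise threefold. We have four genes staying near 1.0, so that explanation needs all four to fall in step with GAPDH while the other two hold steady. That is unlikely, and we can glance at raw Ct values at equal RNA input. The same pattern argues against general inhibition by co-purified melanin, which the cleanup also reduces.

Next we have the medium itself. Fibroblasts consume nutrients as well as secreting factors, but the 1:1 dilution leaves us at least half the fresh supply. Assuming the same base medium and supplements in both arms, depletion is a less likely explanation for a selective rise than fibroblast signals, to which melanocytes are known to respond.

So we can conclude that fibroblast-conditioned medium selectively raises the transcript levels of two of the six pigmentation genes about threefold, consistently across these neonatal isolates, while the other four show little change at the time sampled. Soluble fibroblast factors are the likeliest cause. We would need further measurements to name the factor or to claim more protein or melanin.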